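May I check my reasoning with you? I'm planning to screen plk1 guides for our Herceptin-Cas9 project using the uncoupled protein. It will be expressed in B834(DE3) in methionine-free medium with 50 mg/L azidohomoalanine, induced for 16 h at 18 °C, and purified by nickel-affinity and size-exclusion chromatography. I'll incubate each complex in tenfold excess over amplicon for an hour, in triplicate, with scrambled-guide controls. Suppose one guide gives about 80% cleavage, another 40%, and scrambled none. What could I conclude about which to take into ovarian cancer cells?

The final percentage depends on how much protein becomes active complex, how much DNA that complex cuts, and how much product is detected. At expression, azidohomoalanine replaces Cas9's roughly twenty methionines, and some protein may misfold. Aggregates and most truncated chains are left behind during purification, but inactive monomer can survive both columns. Since Cas9 is effectively single-turnover, the active fraction would have to fall below roughly a tenth for the enzyme to run out. Reaching 80% cleavage shows that the batch is adequate, and both guides share it.

At loading, RNA can enter a productive complex, misfold or degrade. A damaged preparation could make a good sequence look weak, although intact RNA on a denaturing gel would largely dismiss this. Otherwise, 40% after an hour in tenfold excess indicates poor assembly or slow cutting, neither of which is likely to improve in cells.

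After cutting, Cas9 holds on to the DNA ends, so products could be retained in shifted bands. Routine proteinase K treatment releases them, and summing both fragments accounts for the cut DNA. Any remaining loss is unlikely to create a twofold difference.

The reasonable conclusion is that the azide-bearing Cas9 cuts in a guide-dependent manner and that the 80% guide is the one to take forward, with the other as a backup. The percentages do not predict cellular editing rates, which also depend on conjugation, delivery, chromatin and repair, so editing should be measured with the finished conjugate.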